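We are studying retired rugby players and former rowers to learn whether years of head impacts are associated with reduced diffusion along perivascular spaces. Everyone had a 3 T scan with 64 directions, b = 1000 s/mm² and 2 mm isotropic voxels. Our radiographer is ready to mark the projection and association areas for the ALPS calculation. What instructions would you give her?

Have her work on colour FA maps with voxels blacked out wherever λ2/λ3, the second eigenvalue over the third, is greater than 1.8. Left–right fibres, including callosal ones, can thread through convincingly blue or green tissue with ordinary FA, lifting Dxx and hence ALPS. If impacts have damaged those fibres, the players could score lower without any perivascular change.

The threshold is a rule of thumb. Settle it beforehand on practice scans, where established crossings should disappear and coherent bundles should remain.

Keep her unaware of each person's sport. She should find the clearest blue and green bands level with the bodies of the lateral ventricles and mark four 2 × 2 voxel squares, one per band per side. None may contain a black voxel or lesion.

Ask for an independent set on standard maps too, and give both results. If masking narrows the gap between sports, fibre structure may be contributing. Interpret this cautiously, because masking leaves some crossings behind and can remove part of the signal you want.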